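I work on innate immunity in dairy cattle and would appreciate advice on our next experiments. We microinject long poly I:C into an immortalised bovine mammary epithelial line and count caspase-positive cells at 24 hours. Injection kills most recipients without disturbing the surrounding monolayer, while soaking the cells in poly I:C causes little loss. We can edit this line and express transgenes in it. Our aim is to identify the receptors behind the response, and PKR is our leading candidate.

A sensor can be harmless when stimulated alone and still drive much of the death after RNA injection. In HeLa cells, endosomal signalling through TRIF is held back by cFLIP, an unstable inhibitor of caspase 8. PKR stops its replacement by arresting translation. Your soaking control could thus miss an important pathway, and an undisturbed monolayer cannot exclude endosomal sensing inside the recipients.

I would work in this order, giving priority to the first three steps.

1. Make PKR, TRIF and PKR/TRIF knockouts, with a MAVS knockout for comparison. Inject them beside the parental line and watch individual cells between hours 3 and 24, because your present endpoint may conceal a delay. Partial rescue by TRIF loss and complete rescue by double loss would fit cooperation.

2. Before another round of injections, incubate parental cells for six hours with either 20 µM chloroquine or 20 mm-scale ammonium chloride, specifically 20 mM, testing each separately. Stain G3BP1 and TIAR. Protection with stress granules intact points to a need for acidified endosomes while PKR remains active.

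3. Put a gyrase B–PKR fusion into the PKR knockout, with a kinase-dead version as a control. Compare 10 nM coumermycin, 5 µg/ml poly I:C in the medium, and the pair. Verify that external RNA sends IRF-3 to the nucleus without producing granules, and increase coumermycin to check that any partial killing has levelled off. Multiply the two single-treatment surviving fractions. Survival below that product with the pair suggests synergy, which should be lost when TRIF is deleted.

4. Probe for long and short cFLIP and cleaved caspase 8, using antibodies validated for cattle. Ask whether cycloheximide or cFLIP knockdown sensitises cells to soaking, and whether cFLIP overexpression partly rescues the paired treatment.

5. Knock out TLR3 itself, since TRIF dependence and nonspecific drugs only implicate it.

Your cells may differ from HeLa in TLR3 and cFLIP abundance, and no route from injected cytoplasm to endosome has been established. Pending these experiments, describe apoptosis following cytoplasmic delivery and leave the sensing compartment open.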